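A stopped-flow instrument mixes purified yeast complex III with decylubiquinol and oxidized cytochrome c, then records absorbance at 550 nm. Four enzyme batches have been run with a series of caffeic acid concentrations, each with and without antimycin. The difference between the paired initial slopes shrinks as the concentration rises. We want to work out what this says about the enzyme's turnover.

The detector counts reduced cytochrome c, whatever supplied the electron. Let E be the enzyme's rate and N the side reactions running alongside it. The total rate is T = E + N. With antimycin, only side reactions remain, at a rate B. The reported activity is therefore

S = T − B = E + (N − B).

So S equals E only if side reactions run equally fast with the enzyme working and blocked. Caffeic acid is redox-active and may compete for the enzyme's substrates, breaking that equality. Matching its concentration in both shots does not remove N − B.

Subtracting each batch's vehicle values gives

ΔS = ΔT − ΔB.

Hence a rise in B lowers S even when T never moves. Plot all three against concentration in the same absolute units, and calculate confidence intervals for their changes across batches.

Falling T with stable B supports inhibition. Rising B with steady T suggests interference, provided the interval for ΔT is narrow. If both move, both effects may contribute. Finally, since a larger N can hide a smaller E, conclusions about turnover need an independent readout whenever B rises.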